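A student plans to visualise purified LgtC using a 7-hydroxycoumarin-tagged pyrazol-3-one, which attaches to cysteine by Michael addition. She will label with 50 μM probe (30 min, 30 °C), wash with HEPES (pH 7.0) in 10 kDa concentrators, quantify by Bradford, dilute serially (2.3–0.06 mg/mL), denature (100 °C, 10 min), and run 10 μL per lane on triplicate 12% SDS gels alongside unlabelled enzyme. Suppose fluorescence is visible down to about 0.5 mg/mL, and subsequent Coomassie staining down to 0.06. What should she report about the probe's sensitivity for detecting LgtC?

Let's follow the fluorophore, because Coomassie reports protein while fluorescence reports only the probe still attached to it.

We start with 50 μM probe. LgtC is roughly 35 kDa, so 2.3 mg/mL is about 65 μM. If we label near that concentration, we cannot tag every molecule, but this alone would probably cost us less than twofold.

Now we look at the bond. Cysteine adds to the pyrazolone's exocyclic double bond, and the product retains an acidic, readily enolised centre next to the new linkage. That makes the reverse reaction easy. As we wash and dilute, some probe can dissociate and leave through the membrane, although the folded binding site may help retain it. Bradford counts the remaining protein whether it is labelled or not.

Then we heat to 100 °C for ten minutes. We destroy the binding site and greatly accelerate retro-Michael elimination, and any DTT or mercaptoethanol in the loading buffer captures the released probe. That probe runs away from the band while the protein stays. This is probably our largest loss, and neither the unlabelled control nor Coomassie would reveal it.

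Finally, we image what survives. Hydroxycoumarin is brightest as its anion, so acidic fixation would dim it, but imaging the fresh gel avoids that. Our limit of 0.5 mg/mL is about 5 μg, or roughly 140 pmol per lane, far more than a well-labelled coumarin band should need with suitable optics.

She should report about 5 μg by fluorescence versus 0.6 μg or less by Coomassie as the result of this boiling protocol, which probably substantially understates the probe's sensitivity. Before quoting a detection limit, she should split one labelled batch, compare boiling with about 15 minutes at 30 °C in thiol-free loading buffer, and compare fluorescence per unit protein. We expect brighter unboiled bands and a lower limit.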